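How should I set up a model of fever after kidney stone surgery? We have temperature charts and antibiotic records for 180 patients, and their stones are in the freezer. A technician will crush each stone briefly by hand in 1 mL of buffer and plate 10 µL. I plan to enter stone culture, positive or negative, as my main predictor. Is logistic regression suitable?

Yes, but fix the predictor first. Your plates detect nothing much below 100 CFU/mL, and colonized stones can sit near that limit, especially after antibiotics. Brief crushing leaves organisms inside fragments and may put roughly a quarter of positive stones in your negative group. Instead, bead beat once with metal beads for 15 seconds at about 8,000 rpm, which appears to release more cells than it kills. That fraction is provisional, so check it on mass-matched halves. Record counts too, because nobody yet knows whether the extra, often sparse, positives predict infection.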